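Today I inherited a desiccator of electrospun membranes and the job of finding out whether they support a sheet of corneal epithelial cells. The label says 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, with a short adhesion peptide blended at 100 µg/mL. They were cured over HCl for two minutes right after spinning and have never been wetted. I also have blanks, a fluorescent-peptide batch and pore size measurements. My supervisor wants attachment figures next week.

My instinct is to rinse away the acid, but what would hold the peptide? The cure only stabilizes the fibers. Starting with water or medium would drain the peptide over about a day, leaving normal-looking membranes that behave like blanks. Neither more peptide nor a 1 M HCl soak fixes that. Strong base has to come before any wash.

So I'll keep them under vacuum until I can lower them directly into 1 M NaOH for 12 hours at room temperature. That is corrosive, so I need eye protection and gloves. Fiber diameter and pore size should survive. The blanks get the same bath, because alkali might shift adhesion by itself.

Next I'll change the medium repeatedly until its pH stops departing from that of fresh medium. Then come mounting, 12 hours under UV, and 6 hours in DMEM at 37 °C. I'll seed 60,000 cells in 500 µL per well of an eight-well plate.

What would convince me? Roughly four in five cells stick loosely even to bare PVA, and growth rates will tell me little. I'll wait four hours, shake for 10 minutes at 50 rpm, and count both floating and attached cells. Free peptide at 100 µg/mL ought to compete, and a scrambled version ought not to. By day two I want layers instead of aggregates. A concentration series can settle the loading later.

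The fluorescent batch lets me check retention. I'll soak pieces in water or NaOH over 24 hours, read liquid and membrane, then give the treated pieces another day in water, expecting little release. Dyes respond to pH, so I need matched standards and dye alone in alkali.

I'll test extracts for toxicity too, and any aldehyde quench must wait until after the base. These conditions aren't a proven optimum, and I can't assume covalent bonding or weeks of retention.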